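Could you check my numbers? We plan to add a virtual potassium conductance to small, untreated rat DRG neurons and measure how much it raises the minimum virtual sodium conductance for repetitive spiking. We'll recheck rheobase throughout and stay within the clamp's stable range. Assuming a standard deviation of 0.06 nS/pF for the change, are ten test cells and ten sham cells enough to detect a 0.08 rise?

Your cells start near one end of the scale, and any push towards that end produces a cramped signal that needs many replicates. Inflammatory mediators do this to small neurons: the threshold is already low, so it falls far less than in medium–large cells.

But that needs a downward push. You are raising the threshold, so its low starting value restricts nothing.

Keep the small cells and use the ordinary calculation. For 80% power at the 5% level, 16 × (0.06/0.08)² gives nine per group. On your assumptions ten will do, comparing absolute changes between test and sham.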